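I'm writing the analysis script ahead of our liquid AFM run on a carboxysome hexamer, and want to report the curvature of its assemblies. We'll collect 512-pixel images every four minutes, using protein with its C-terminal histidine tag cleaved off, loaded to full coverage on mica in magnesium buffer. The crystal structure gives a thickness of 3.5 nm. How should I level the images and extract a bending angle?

A script can recover only the shape that survives mounting, and yours puts an easily bent layer in direct contact with a stiff, even backing. Where sticking gains more energy than deforming costs, the layer settles onto the backing, and no later correction can tell what it would otherwise have done.

That is probably why untagged hexamers, deposited heavily with magnesium, can give flat sheets on mica. Your script could correctly return angles near zero, and you would mistake them for a property of the protein. Full coverage also removes your reference for levelling.

Change the sample first. Retain the histidine tag and linker so that the sheet rests on flexible tethers, and use magnesium-free phosphate or MES at pH 6.5, where the tag binds well. Reduce the load to about 50–100 ng, adjusting until there are gaps between islands.

Then level each image on bare mica alone. Have the script report layer height, which should be roughly 4–5 nm if your protein is tethered. Analyse frames separately, since patches remodel within minutes. For each tagged patch, take a cross-section, check that the rim rise is well under 3.5 nm to argue against stacking, and calculate the slope as arctan(rim rise / horizontal distance).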